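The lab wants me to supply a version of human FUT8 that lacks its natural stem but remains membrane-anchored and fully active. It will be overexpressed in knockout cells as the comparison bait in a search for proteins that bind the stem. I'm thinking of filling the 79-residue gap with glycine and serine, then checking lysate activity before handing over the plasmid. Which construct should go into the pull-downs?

First I'll make a 44-residue glycine-serine replacement and test it beside the 79-residue one. The shorter linker gives FUT8 its full activity per amount of enzyme. Filling the gap residue for residue gives only about half, and closing it with a minimal joint gives next to nothing. With just those last two options, I'd end up telling the lab that a fully active bait can't be made without the natural stem.

To qualify the bait, I'll transfect knockout cells on three separate occasions, including wild type and empty vector each time. Lysate rates get divided by all the FUT8 present, clipped or whole. If neither candidate gets near wild type, I'll try more lengths or a different spacer before giving up.

The pull-downs also have to allow for what the shorter linker doesn't fix. That protein is scarcer, turns over faster, associates less well with wild-type FUT8 and partly remains in the endoplasmic reticulum. I'll ask for hits to be normalized to recovered bait and checked against localization. Once its activity is confirmed in our hands, I'll hand over the 44-residue construct.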